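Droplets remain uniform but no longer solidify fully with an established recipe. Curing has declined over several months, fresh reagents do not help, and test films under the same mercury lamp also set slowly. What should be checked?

Check the lamp's UV output first. Slow test films and no improvement with fresh reagents point to an ageing mercury bulb, which can lose much of its UV while still looking bright.

After a full warm-up, measure the irradiance at the sample position with a radiometer suited to your initiator's wavelength, usually 365 nm, and compare it with earlier readings or the specification. Check the running hours too, since rated life ranges from about 200 hours for traditional microscope burners to around 2,000 for many curing lamps. Without a meter, cure an identical film under a known good source. If that sets normally and your bulb is old, replace and align it, letting it cool first.

If the bulb is recent or a new one doesn't help, inspect the light path. Liquid light guides lose transmission with age, while filters, windows and reflectors can become coated or degraded. Clean what you can and try a borrowed guide. Confirm that the iris setting and working distance haven't changed, and have the power supply tested if output stays low.

Meanwhile, move the lamp closer or lengthen the exposure, watching for heating. Half the intensity can need more than twice the time because of oxygen inhibition. Once curing is restored, log the irradiance monthly, or consider a 365 nm LED for steadier output.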